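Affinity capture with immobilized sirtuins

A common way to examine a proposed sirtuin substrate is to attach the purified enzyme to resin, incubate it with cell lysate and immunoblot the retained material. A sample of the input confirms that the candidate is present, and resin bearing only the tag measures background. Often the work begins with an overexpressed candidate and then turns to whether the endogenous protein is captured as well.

Presence in the input does not mean that the candidate is in a form that binds. Cellular sirtuins may have converted it to the deacylated product, for which the bait often has less affinity. Overexpressed protein may outrun this activity, so its capture does not validate an endogenous preparation.

Allow the modified form to accumulate while the cells are alive, since inhibition at lysis preserves only what remains.

1. Culture cells for 24 hours with 10 mM nicotinamide, alongside vehicle controls.
2. Incubate roughly 500 µg of each cold lysate with 30 µg of bait or tag control overnight at 4°C, adding no NAD⁺.
3. Wash five times and compare the ratios of bound to input signal.
4. Immunoprecipitate the candidate from parallel samples lysed with 10 mM nicotinamide and 1 µM trichostatin A. Probe for several acyl groups, as acetylation alone can miss the change.

How widely this works is not established, so tune the exposure against acylation, abundance and viability. Partners that bind regardless of acylation may need no pretreatment, and proof of substrate status requires a deacylation assay.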